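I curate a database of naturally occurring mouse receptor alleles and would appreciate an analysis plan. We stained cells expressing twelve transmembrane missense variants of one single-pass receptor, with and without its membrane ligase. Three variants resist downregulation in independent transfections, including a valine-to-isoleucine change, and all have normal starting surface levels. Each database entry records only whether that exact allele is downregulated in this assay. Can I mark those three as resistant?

Yes, you can. Trouble arises when resistance is used to infer that a ligase needs the native residue. The incoming residue might instead interfere with an otherwise permissive helix, so that inference requires testing a featureless replacement segment. Your entries describe only the behavior of the alleles you measured. They are correct under either mechanism, and you need no replacement construct.

For each allele, obtain geometric mean staining with ligase (P) and without it (M), together with staining of receptor-negative cells (B). Express susceptibility as 1 − (log P − log B)/(log M − log B), which approaches zero for a fully resistant receptor.

Check that ligase expression is similar across samples. Compare each score with wild type from the same run and, if available, a resistant tail truncation. Apply one classification rule to all twelve alleles, noting partial responses where they occur.

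Then enter the three as resistant, with their scores, replicate variation, cell line and ligase expression conditions. The valine-to-isoleucine allele earns its label on the same evidence as the other two.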